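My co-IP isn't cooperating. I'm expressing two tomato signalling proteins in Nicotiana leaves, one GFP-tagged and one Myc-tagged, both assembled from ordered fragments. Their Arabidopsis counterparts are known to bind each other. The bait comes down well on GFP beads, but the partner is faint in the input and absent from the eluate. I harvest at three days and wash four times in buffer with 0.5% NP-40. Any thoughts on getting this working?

I'd fix the partner's low abundance first. A co-IP often recovers only a few percent of the partner, so with a faint input you could easily miss real binding.

1. Raise expression. Include P19, try the partner's Agrobacterium at an OD600 of 0.5 with the bait at 0.2, and compare harvests at 36, 48 and 72 hours.
2. Check extraction by boiling a leaf sample directly in SDS buffer and blotting it beside your cleared lysate and pellet. Signal in the pellet calls for better solubilisation, while signal only in the boiled sample suggests proteolysis, so work cold with fresh inhibitors, DTT and 2% PVPP. If everything is faint, try 50 µM MG132 six hours before harvest or move the tag.
3. Go gentler. Bind for one hour at 4 °C, then wash three times quickly with 0.1% NP-40 and 150 mM NaCl.
4. Supply any trigger the Arabidopsis pair needs, such as a ligand or phosphorylation.

Run the Arabidopsis pair alongside if you can, with free GFP as the negative control. If that pair works and the tomato partner stays faint, align your ordered sequence with its orthologues and tomato transcripts to catch a faulty gene model.

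If the input becomes strong but the eluate stays empty, try formaldehyde crosslinking or split luciferase before concluding that they don't bind.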